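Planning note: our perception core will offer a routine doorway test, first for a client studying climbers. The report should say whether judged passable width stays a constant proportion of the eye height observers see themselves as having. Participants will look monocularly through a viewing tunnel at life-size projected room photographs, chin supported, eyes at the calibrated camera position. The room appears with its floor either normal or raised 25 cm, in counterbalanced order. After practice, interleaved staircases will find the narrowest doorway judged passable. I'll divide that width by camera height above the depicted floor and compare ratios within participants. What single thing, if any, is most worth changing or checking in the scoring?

The intended ratio has perceived eye height in its denominator, whereas the scoring uses camera height above the depicted floor. The issue is whether these could diverge enough to change the comparison.

Take an illustrative camera height of 160 cm, falling to 135 cm with the raised floor. An observer with a constant ratio of 0.30 would give thresholds of 48 and 40.5 cm, a drop of about 16%. Staircases with centimetre steps can resolve that, and practice, interleaving and counterbalancing limit drift. Shoulder width and personal caution largely cancel within participants. The chin support keeps head movement far below 25 cm, while monocular viewing through the tunnel suppresses cues from the screen and the real floor.

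These arrangements make the geometry correct, but do not establish where observers see their eye level meeting the doorway. A fixed proportional error would cancel. A fixed offset would nearly cancel too, since even 10 cm changes the comparison by only about 1%. An error that changes with the floor is more serious. Perspective and gravity favour a stable eye level, but a lifetime at one height above the ground could pull it upward when the floor rises. At a doorway 3 m away, a shift of just two degrees adds about 10 cm.

That observer would have a perceived eye height of 145 cm and, with perfectly constant scaling, a threshold of 43.5 cm. Dividing by 135 gives 0.32, an apparent 7% violation, nearly half the size of the manipulation. The two degrees is a guess, but the width judgments alone cannot distinguish such a shift from a real change in proportion.

The denominator is therefore the thing to change. Each participant should set a marker on the door frame to apparent eye level several times in each floor condition, and the threshold should be divided by its mean height above the depicted floor. Otherwise, the report risks mistaking an incompletely perceived floor change for a failure of eye-height scaling.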